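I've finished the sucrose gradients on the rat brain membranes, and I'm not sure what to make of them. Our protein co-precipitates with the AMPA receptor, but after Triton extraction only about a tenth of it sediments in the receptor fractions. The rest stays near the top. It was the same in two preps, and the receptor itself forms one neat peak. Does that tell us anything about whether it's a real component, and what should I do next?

It could well be a real component. A reproducible tenth is compatible with that, although the gradient alone doesn't prove it. My best bet is that Triton strips it off during extraction and the long spin, as can happen with AMPA receptor auxiliary subunits. The receptor core would still give a neat peak. Alternatively, your protein may be in excess, with most of it free or doing another job. Less likely, it sticks after lysis.

Next, split one membrane prep between 1% Triton, 1% digitonin and 1% CHAPS at equal protein concentration. Include 0.5%, 0.25% and 0.1% Triton too. The concentration that strips a subunit varies between complexes and labs, so check yours before calling the protein merely associated. Keep detergent in the gradients (about 0.1%, or 0.5% for CHAPS), and blot for a TARP as a positive control. Include the insoluble pellets, since much synaptic receptor stays there. If gentler extraction moves your protein into the receptor peak, Triton was stripping it. If the share stays constant, a free pool is likelier.

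Check that the tenth forms its own peak, then preincubate extract with GluA1 and GluA2 antibodies. Bound protein should shift down the gradient with the receptor, while control IgG does nothing. Also immunodeplete your protein and measure how much receptor goes with it, because a tenth of an abundant protein could occupy most receptors. A negative here wouldn't exclude it, since real subunits sometimes co-precipitate in only one direction.

If that remains ambiguous, crosslink intact membranes with 0.5 to 1 mM DSP before extraction. Calling it an auxiliary subunit will ultimately need an effect on gating or trafficking.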